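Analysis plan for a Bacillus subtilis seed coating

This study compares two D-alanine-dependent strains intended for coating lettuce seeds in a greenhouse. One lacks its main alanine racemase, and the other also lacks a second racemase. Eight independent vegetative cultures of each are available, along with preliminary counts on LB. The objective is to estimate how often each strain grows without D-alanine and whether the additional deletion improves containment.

Escape will be measured on both LB and osmoprotective agar, because poorly walled escapees may lyse on LB and make a deletion look more effective than it is. Protective agar will combine equal volumes of separately autoclaved brain-heart infusion (75 g/L, with 20 g/L agar) and sucrose (200 g/L, with 10 mM magnesium sulfate).

Every washed culture will be split across both media, with supplemented plates providing viable counts. Counting will continue until totals stabilise, and colonies will be confirmed on the selective medium where they arose.

The endpoint is confirmed escapees per viable cell plated. Zero counts will be given a 95% upper bound of 3/N, where N is cells plated. Frequencies and strain ratios will carry confidence intervals for each medium, and claims will use each strain's highest frequency. A benefit seen only on LB will be described as medium-dependent.

Evidence for this undercount comes from E. coli, so the paired plates will test whether it applies here. Persistence in potting soil will be assessed separately.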